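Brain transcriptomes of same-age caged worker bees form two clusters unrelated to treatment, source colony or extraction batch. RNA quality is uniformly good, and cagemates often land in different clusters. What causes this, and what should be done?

My best bet is a split between nurse-like and forager-like bees. Even in dark cages, some workers become forager-like by about day eight, with different brain expression. Ovary activation can also vary. Next comes uneven dissection, with some brains carrying pieces of hypopharyngeal gland. It lies against the brain and makes a few transcripts so abundantly that a scrap can shift a whole profile without affecting RNA quality. Retina and head fat body can do the same. The third candidate is heavy infection in some bees, particularly with deformed wing virus.

The quickest test is to look at the genes separating the clusters. Very large differences in major royal jelly protein transcripts suggest gland, and opsins suggest retina. Broader, moderate shifts in known nurse and forager genes favour physiology. If you kept the bodies, confirm by GC-MS of cuticular hydrocarbons against hive nurses and foragers, and score ovaries. For infection, align the unmapped reads to bee viruses. Also check whether the clusters follow who dissected each brain.

For contamination, include a marker score as a covariate, filter out the affected genes and drop only the worst samples. For physiology or virus, add that state to the model, and report unadjusted results too if treatment influences it. If nothing explains the split, use surrogate variable analysis. Your treatment comparison should still hold, with cage as the replicate.

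Next time, dissect the heads frozen or partly freeze-dried, keep each body labelled, and classify bees by hydrocarbons before choosing brains. Forager-like bees should average lower weights and smaller glands. Screen the RNA by qPCR for mrjp1 and virus before making libraries.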